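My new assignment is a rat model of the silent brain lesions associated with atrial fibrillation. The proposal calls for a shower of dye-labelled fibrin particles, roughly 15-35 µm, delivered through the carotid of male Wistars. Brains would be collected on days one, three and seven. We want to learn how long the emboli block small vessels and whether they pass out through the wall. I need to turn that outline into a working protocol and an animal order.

The collection dates worry me most. In Wistars, labelled fibrin of this size can be impossible to find anywhere in the brain sections after one day, even with good delivery. All three groups could be blank, which would demonstrate neither clearance nor passage through the wall. Reports of clots lasting a week in mice don't justify these dates for my rats.

I'll therefore split the work. Fibrin animals will receive 10,000 clots, plus the smallest readily found number of contrasting beads, and be collected at about one hour. Animals for days one, three and seven will receive 25,000 polystyrene beads of 15 µm and 5,500 of 25 µm in 200 µl of PBS with 2% BSA. I should expect that dose to open the blood-brain barrier and swell the hemisphere.

For surgery, I'll tie off the external carotid and occipital arteries temporarily, inject the common carotid with a 29 G needle, control bleeding and release the ties. Five minutes before perfusion fixation, I'll give 1 mg/kg fluorescent tomato lectin intravenously. After laminin staining, I'll score each particle as inside, leaving or outside its vessel. Rats with far too few beads will be excluded, so the order must allow for losing about a fifth.

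The evidence for occluding clots at one hour is thin, so I'll start with a few co-injected rats at 1 and 24 hours. No beads means correcting the injection. Beads without clots at one hour means checking the dye and collecting sooner. Clots seen only at the first time call for a fibrin stain to detect dye loss, and early collection. Clots at both times let me add later groups.

About half the beads should be leaving or outside by day seven, but I won't transfer that fraction to fibrin. I'll order for the pilot first, then for an early fibrin group and a week-long bead series.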